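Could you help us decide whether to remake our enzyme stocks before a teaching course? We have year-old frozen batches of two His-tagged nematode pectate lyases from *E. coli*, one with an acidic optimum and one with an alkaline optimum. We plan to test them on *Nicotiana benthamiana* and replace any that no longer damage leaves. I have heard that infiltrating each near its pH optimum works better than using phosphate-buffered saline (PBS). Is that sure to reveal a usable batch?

Yes, for some enzymes of exactly this kind, it works. An acidic one macerates these leaves in hours at pH 3.8 while barely affecting them in PBS, and an alkaline one gives stronger necrosis at pH 8.8 than in PBS. That does not guarantee the same for your pair, so include a way to interpret a blank result.

1. Dialyze an aliquot of each batch into phosphate-free buffer near its optimum, such as acetate for the acidic enzyme and glycine for the alkaline one.
2. Measure the protein after dialysis, and adjust it to between 0.3 and 0.5 mg/mL.
3. Infiltrate several leaves, pairing each enzyme with its buffer alone to expose direct buffer injury.
4. Inspect them after five hours, two days and a week.
5. If a batch does nothing, make a small fresh preparation and test the two together in that buffer. If both fail, you cannot blame storage.

Keep every batch that clearly outdoes its control, and run the course in those same buffers. Remake a full stock only where fresh protein succeeds and stored protein fails.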